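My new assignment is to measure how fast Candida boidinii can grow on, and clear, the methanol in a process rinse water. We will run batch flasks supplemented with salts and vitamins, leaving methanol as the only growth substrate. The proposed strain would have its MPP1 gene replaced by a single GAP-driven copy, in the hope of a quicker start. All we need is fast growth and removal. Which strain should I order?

With the native gene gone, all the Mpp1 would come from one GAP cassette. That is too little activator, and C. boidinii built this way does not grow on methanol. I could easily mistake that for inhibitory rinse water. Two copies fix the equivalent defect in Komagataella phaffii, but here even three give only slow growth. If GAP were essential, I would add copies and compare verified clones with a native-promoter control over several days on methanol. We need full growth, so I am ordering one MPP1 copy under its own promoter.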